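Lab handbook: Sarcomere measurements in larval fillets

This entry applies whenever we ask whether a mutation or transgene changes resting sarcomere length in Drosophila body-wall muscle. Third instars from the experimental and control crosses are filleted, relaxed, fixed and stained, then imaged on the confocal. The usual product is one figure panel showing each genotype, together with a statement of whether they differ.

Raw genotype means can mislead, because sarcomeres lengthen with growth and third instars vary in size. A line with small larvae may look defective when it is not.

1. Choose larvae of similar size, and use no Tubby controls, including TM6B siblings. The marker shortens sarcomeres by itself.
2. Pin every fillet alike, since stretching lengthens both fibres and sarcomeres.
3. Keep to one muscle, such as VL3, and record attachment-to-attachment length with every sarcomere measurement. Everything below depends on these pairs.
4. In a pilot, plot sarcomere length against fibre length for each genotype. The slope multiplied by the gap in mean fibre length approximates your bias. The relationship is a correlation and other labs report mixed results, so confirm it in your stocks.
5. Set one fibre-length window before the main comparison. This is the essential step, because it compares muscles of like size. A practical, unvalidated choice for ventral-longitudinal muscles is 400–500 µm. Move it to where your groups overlap, and dissect spares. If overlap is poor, collect better-matched animals.
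6. Average eligible fibres per larva, compare genotypes and report exclusions. The animal is the replicate.
7. Confirm that retained fibre lengths are balanced, since groups can still differ inside a window. Fit `sarcomere_length ~ genotype + fibre_length + batch` to larval means, and test for unequal slopes. An effect lost on matching may be due to size alone.
8. If the genotype itself changes fibre length, as with hypercontraction, report matched and unmatched results and compare body mass. Matching could otherwise conceal a true effect.
9. Assay crawling and stain myosin before proposing a direct mechanism. Reduced contraction can lengthen sarcomeres, and the A-band may change along with the I-band. Do not offer sarcomere counts as confirmation, because equally long fibres with shorter sarcomeres must contain more.

Repeat the pilot for any new muscle, stage or species.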